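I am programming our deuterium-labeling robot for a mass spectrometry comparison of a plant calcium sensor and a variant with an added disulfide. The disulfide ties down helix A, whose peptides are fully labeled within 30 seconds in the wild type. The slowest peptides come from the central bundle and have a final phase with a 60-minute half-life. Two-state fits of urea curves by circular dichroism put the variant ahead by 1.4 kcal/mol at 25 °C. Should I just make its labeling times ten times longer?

No, give both proteins the same queue. Circular dichroism registers the tightening of floppy helix A, so the fit can exaggerate global stabilization while the bundle opens almost as often as before.

Cluster replicated quenches between 15 and 180 minutes, seeking rates good to 5%. Add labels lasting seconds for helix A, where the change may be larger. Given EX2 kinetics, take RT ln(k_wild-type/k_variant) from the bundle's slowest phase alone. Expect a ratio near one, with tenfold a probable upper limit. This expectation has little testing behind it, so include overnight labels as a check.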